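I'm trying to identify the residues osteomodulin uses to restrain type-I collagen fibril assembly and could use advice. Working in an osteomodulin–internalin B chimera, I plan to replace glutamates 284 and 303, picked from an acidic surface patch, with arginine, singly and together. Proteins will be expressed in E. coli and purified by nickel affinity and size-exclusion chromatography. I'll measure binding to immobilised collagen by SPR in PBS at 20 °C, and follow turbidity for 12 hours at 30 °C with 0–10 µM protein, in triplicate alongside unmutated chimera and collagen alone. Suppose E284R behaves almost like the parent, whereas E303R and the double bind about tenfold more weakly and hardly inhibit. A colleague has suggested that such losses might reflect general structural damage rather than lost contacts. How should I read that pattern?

Your colleague's explanation would require one surface substitution to disrupt much of the protein. A tenfold affinity loss could arise if about 90% of the preparation were inactive, or if the binding surface were distorted. But exposed glutamates usually tolerate arginine, and size exclusion removes aggregates and would reveal many grossly misfolded forms. If E303R elutes like the parent, general damage is unlikely. E284R does not prove that E303R folds, but it shows that this patch tolerates the same substitution. Matching CD spectra and melting curves would be an inexpensive confirmation, including stability at 30 °C.

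I also considered whether the shared materials could create the pattern. The internalin B segment, any tag, the buffer and the purification are common to all variants, so they offer no obvious reason for a loss specific to position 303. Immobilisation can alter collagen, and a charged sensor surface can respond to charge changes, but E284R carries the same net change as E303R. The turbidity assay also gives the same ranking without a chip.

The more relevant limit is that arginine adds bulk and positive charge as well as removing a carboxylate. Tenfold is only about 1.4 kcal/mol, which could come from a lost salt bridge, introduced repulsion or both. Either places the residue at or very near the interface. E303A or E303Q would distinguish them if you need that detail.

I would read the pattern as good evidence that Glu303 is part of the collagen-binding surface needed to restrain fibril assembly, while Glu284 contributes little. The double mutant's resemblance to E303R fits that reading, and weaker binding reasonably explains the lost inhibition over your concentration range. General structural damage is the less likely explanation.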